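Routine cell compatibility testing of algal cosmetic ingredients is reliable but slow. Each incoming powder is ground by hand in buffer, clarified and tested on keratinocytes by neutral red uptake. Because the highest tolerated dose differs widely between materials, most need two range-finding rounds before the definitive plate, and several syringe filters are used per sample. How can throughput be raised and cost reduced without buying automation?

The biggest saving is to replace the two range-finding rounds with one wide screen, then prepare samples in batches and centrifuge them properly before filtering.

1. Run eight half-log dilutions in duplicate, covering about a 3,000-fold range. Start at the highest concentration that is soluble or relevant to product use. Three materials fit in the inner 60 wells of a 96-well plate, leaving 12 for vehicle and SDS controls. Follow with one narrow definitive series around the transition.

2. Replace hand grinding with a fixed mass and volume in bead tubes, for example 50 mg in 1 mL. A multitube vortex adapter handles a dozen or more at once. Start with 10 minutes using 0.5 mm beads, cooling at intervals, and check breakage microscopically. Soluble extract powders need only mixing.

3. Spin at 15,000 to 20,000 g for 10 minutes and filter only the top stock, making dilutions aseptically. One PES filter with a glass fibre prefilter should usually suffice. Dilute viscous, polysaccharide-rich materials first, because spinning will not remove dissolved gums.

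4. Record tolerated doses by species, supplier and process. Repeat lots can go straight to the definitive plate or, where your quality system allows, a three-dose comparison with a retained reference lot. If only a pass or fail is needed, a limit test at a justified multiple of the expected exposure may be enough.

5. Seed from a qualified frozen cell bank on fixed days, and dose from a dilution plate with a multichannel pipette. Freeze extract aliquots so that one preparation serves both rounds, once stability is confirmed.

With whole-cell microalgal powders, even freshwater ones, much of the spread in tolerated dose can come from washable material, possibly growth medium salts. If you are comparing the algae themselves, wash before disruption, which may narrow the range you need to screen: suspend at 10% w/v in isotonic medium, pellet gently and repeat. Check the washes for toxicity and for leaked protein or pigment. Ingredients used as supplied still need testing unwashed, because the residue is part of the product.

To prevent avoidable repeats, check pH and osmolality at the top dose, though normal readings do not exclude toxic residues. Include cell-free extract wells too, because residual pigments can absorb near 540 nm.

Before switching, run five or six familiar materials by the old and new methods, as better disruption can increase apparent toxicity and washing can lower it, shifting your historical limits.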